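When you collect NMR restraints for a hyaluronan oligosaccharide reductively aminated with 2-aminobenzoic acid, two exchangeable linker protons matter: the aniline NH and the amide NH of the ring-opened GlcNAc. It is natural to work near pH 6, or perhaps 8, expecting the amide to vanish above 9. For the labeled tetrasaccharide at 5 °C, however, the best pH for restraints involving both protons is 9.4, across the range from 2 to 11. Its chemical shifts differ negligibly between pH 9.4 and 6.0, which supports using the same structure at both.

The reason for this optimum isn't established. Warming and many buffers speed NH exchange, so don't assume that the amide will stay readable at pH 9.4 under other conditions.

Use 1 mM labeled tetrasaccharide in 95% H2O/5% D2O at pH 9.4 and 5 °C, and read three-bond couplings directly from the 1D proton spectrum. The same sample gives the aniline NH temperature coefficient from spectra at 5, 15, 25 and 37 °C. This coefficient is small in magnitude, which suggests, but does not prove, a hydrogen bond to the ortho carboxylate.

Don't assume that readable NH peaks at pH 9.4 will also give usable NOEs. For NOEs between nonexchangeable protons, a 3 mM sample in 100% D2O at pH 6.0 and 5 °C works, with a 700 ms mixing time. Combining restraints from the two samples lets you fit the modified end as an ensemble of several conformers. Residues whose shifts match those of the unmodified sugar can keep their known conformations.

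The optimum isn't established for warmer, buffered or protein-containing samples, for longer or different sugars, or for other labels, including the 3- and 4-amino isomers. In such cases, start at pH 9.4 and confirm that both NH signals show resolved couplings under your working conditions, comparing 1D spectra at pH 6, 8 and 10 without water presaturation. Before combining restraints across pH values, check that the nonexchangeable shifts match.

The usual pH of about 6 remains appropriate when you need only nonexchangeable protons, and for unmodified reducing sugars, which can epimerize or degrade in base. When you need both linker NH protons, don't let generic exchange rates rule out alkaline conditions: start at pH 9.4 and 5 °C.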